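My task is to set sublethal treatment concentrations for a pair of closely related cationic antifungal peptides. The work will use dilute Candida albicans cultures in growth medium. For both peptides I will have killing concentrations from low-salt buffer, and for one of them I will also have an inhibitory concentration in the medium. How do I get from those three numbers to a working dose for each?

It is tempting to take the medium-to-buffer ratio for one peptide and apply it to the other. But relatives need not share that ratio. Among cecropin D derivatives, one inhibits dilute RPMI cultures by 90% at its 99.9% buffer killing concentration, and an analogue takes around 30-fold its own. Borrowing the ratio could miss badly in either direction. That pattern is known for only one pair and one strain, and hydrophobicity isn't an established predictor, so I have to measure how mine behave.

I'll give each peptide a twofold series reaching both under and over its buffer value, with untreated cells alongside. Medium, cell density and exposure time must match the real experiment. From XTT readings I'll find the concentration that removes 90% of metabolic activity, then examine lower doses with Sytox Orange.

I'm looking for partial inhibition with membranes mostly intact, and I'll subdivide the steps if the series skips over that. Where survival matters, I'll confirm it by colony counts.

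I'll leave the ratio unused and read each dose from its own titration.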